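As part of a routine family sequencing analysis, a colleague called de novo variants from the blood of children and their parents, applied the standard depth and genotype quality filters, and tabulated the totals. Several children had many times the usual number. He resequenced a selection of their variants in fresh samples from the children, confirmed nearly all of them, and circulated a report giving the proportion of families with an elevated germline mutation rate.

The resequencing shows that the children carry the variants. It leaves open whether the parents do too. When most of a parent's blood descends from a cell with a deletion, the lost alleles are barely sampled, although they remain transmissible and the intact chromosome can satisfy the filters. This may explain a substantial share of extreme counts. The exact share is poorly known, so each family needs checking.

The report should show every outlier's calls along the genome. For any regional concentration, it should give both parents' local heterozygous-to-homozygous ratios beside those of other samples, with alternate read counts at accepted and rejected sites. Loss of heterozygosity and traces of the child's alleles in the same parent indicate inheritance, even at normal depth. Any further validation should use a different tissue from that parent.

He should recount with those regions masked and withdraw families whose totals then match parental age. After removing artifactual and poor-quality trios, he should refit counts against both ages. Only dispersed excesses merit assessment for germline or postzygotic origin.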